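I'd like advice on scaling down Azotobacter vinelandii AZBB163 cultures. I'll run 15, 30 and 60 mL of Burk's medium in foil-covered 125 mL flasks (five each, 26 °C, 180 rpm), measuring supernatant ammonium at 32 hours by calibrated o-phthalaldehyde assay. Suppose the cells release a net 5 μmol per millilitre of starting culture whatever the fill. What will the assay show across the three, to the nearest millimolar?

I start with 5 μmol per millilitre, which is 5 mM if the volume holds and the ammonium stays dissolved. Fill would normally affect oxygen supply and therefore nitrogen fixation, but the equal net release already accounts for that.

Converting an amount into a concentration assumes little water is lost, and the 15 mL culture is the most exposed. To round to 6 mM, it would have to exceed 5.5 mM, which means losing about 1.4 mL. Under foil at 26 °C for 32 hours, I would roughly expect a few tenths of a millilitre. Even 0.5 mL gives only 5.17, 5.08 and 5.04 mM across the three fills.

I also wonder whether ammonia could escape. Burk's medium is buffered near neutrality, where only about 1% or less of the total is free ammonia, and that fraction strongly prefers water to air. Rounding down to 4 mM would require losing more than a tenth of the total. That would take a markedly alkaline culture and substantial ventilation, which I don't expect in these covered flasks.

Then there is the assay, which works most simply on clean ammonium solutions. It relies on other amines and coloured or fluorescent material contributing little, and Azotobacter supernatant can contain amino acids and siderophores. However, these would have to mimic about 0.5 mM ammonium to change the rounded result. Burk's medium has no peptone or Tris, the ammonium versions of the reagent discriminate against amino acids, and secreted material should be minor beside 5 mM ammonium. With samples diluted into the calibrated range and standards prepared in the same medium, this supernatant suits the method.

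I expect the assay to show 5 mM at 15 mL, 5 mM at 30 mL and 5 mM at 60 mL. The smallest fill may read a few percent higher through evaporation, but that will disappear on rounding.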